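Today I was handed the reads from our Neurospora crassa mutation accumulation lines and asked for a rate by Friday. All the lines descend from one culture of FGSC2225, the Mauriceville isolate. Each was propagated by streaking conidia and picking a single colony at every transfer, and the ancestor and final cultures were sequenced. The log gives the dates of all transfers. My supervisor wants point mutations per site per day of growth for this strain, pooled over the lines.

The strain name makes me pause, because Mauriceville is largely deficient in repeat-induced point mutation (RIP). If these were progeny of a cross, I would need separate rates for the two parental genomes, since a proficient mate does not rescue it and their mean would be about half the proficient value.

These lines, however, went from conidia to conidia. RIP operates only in the sexual cycle, between fertilization and nuclear fusion, so no strain would have undergone it here. I have no reason to run a pilot cross or exclude anything on that account, and the ordinary calculation stands.

I will call variants against the ancestor, remove those inherited from the starting culture, and check the read support for the rest. I will estimate recovery with simulated mutations at callable sites and divide my count by that fraction. For the denominator, I will multiply each line's callable sites by its days of growth and sum over lines. I will report the ratio, with a confidence interval, as Mauriceville's vegetative rate under our conditions.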